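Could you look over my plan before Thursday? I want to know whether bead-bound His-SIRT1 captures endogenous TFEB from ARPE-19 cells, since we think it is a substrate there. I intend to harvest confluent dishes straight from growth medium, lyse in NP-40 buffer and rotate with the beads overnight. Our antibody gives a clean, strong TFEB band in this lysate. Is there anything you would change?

Capture depends partly on what happened to TFEB before harvest. Resident sirtuins may already have removed the acyl groups your bait recognizes, leaving protein that blots strongly but binds poorly. Inhibitor in the lysis buffer cannot reverse that.

Start on Wednesday instead. Put half your dishes in 10 mM nicotinamide for 24 hours and the rest in vehicle. Run both lysates over SIRT1 and control beads without added NAD⁺, and compare each eluate with its own input. The precedent is narrow, so confirm that your cells stay healthy and that immunoprecipitated TFEB gains acylation.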